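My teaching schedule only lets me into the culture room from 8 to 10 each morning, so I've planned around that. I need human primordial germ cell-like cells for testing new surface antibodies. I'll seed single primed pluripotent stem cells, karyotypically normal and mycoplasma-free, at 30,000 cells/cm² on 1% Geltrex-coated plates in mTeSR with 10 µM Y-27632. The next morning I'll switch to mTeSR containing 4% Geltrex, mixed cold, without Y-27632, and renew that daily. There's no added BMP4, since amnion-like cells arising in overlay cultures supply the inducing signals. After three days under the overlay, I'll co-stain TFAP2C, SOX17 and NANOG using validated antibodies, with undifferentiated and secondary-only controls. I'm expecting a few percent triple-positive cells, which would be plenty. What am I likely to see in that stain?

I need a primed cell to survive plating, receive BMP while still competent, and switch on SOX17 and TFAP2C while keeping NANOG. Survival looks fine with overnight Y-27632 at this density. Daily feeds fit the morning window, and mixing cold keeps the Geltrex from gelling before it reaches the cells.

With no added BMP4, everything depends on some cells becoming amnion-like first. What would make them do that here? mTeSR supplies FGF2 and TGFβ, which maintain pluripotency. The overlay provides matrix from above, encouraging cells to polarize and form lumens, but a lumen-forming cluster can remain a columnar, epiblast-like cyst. Since the same matrix can lead to different fates, I need to ask whether cells that have settled for 24 hours can still produce the mixture I want. The overnight gap suits the timetable, but nothing shows that it suits the cells.

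Theory gives me neither the length nor the direction of any timing effect. What the limited experimental evidence suggests is that the window is early. Matrix added around two hours after plating yields germ cell-like cells beside amnion-like ones, whereas waiting a day yields epiblast-like or amniotic cysts alone. I therefore expect virtually no cells carrying all three markers, even where NANOG or TFAP2C stains well.

I'd have coated plates ready, dissociate at 8 and add 4% Geltrex in mTeSR as the last job before 10. That first overlay must contain 10 µM Y-27632, because the cells are newly dissociated. The inhibitor comes out at 24 hours, and daily renewals follow. This leaves somewhat less than the usual two hours for attachment, so I'd look under the microscope before gently changing the medium. As the shorter interval is my own adaptation, I'd also count triple-positive cells in a spare well on day three before using any of the new antibodies.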